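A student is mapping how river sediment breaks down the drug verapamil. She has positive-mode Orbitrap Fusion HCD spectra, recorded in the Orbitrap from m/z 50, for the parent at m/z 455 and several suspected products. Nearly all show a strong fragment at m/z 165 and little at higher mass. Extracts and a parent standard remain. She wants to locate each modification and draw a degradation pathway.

**1. Can these spectra support a pathway?**

They cannot yet. Locating modifications depends on mass shifts in large fragments and on neutral losses. Fusion sensitivity can fall away above approximately five times the scan's first mass. A start of 50 suits a Q Exactive, but here it puts everything beyond about 250 in doubt, including verapamil's fragment at 303.

**2. How can she tell poor detection from excessive fragmentation?**

She should measure the standard with starts of 50, 70, 85 and 100, leaving collision energy and filling settings untouched. If the heavy fragments and precursor gain absolute intensity as the start rises, the scan range was suppressing them. This check matters because the effect has not appeared consistently across laboratories.

**3. What should she acquire before assigning the products?**

If the loss is confirmed, she should rerun the extracts from about 85, giving useful signal to around 425. A needed fragment near 500 would call for trying 500/5 = 100. Fragments under 85 can come from an additional injection starting at 50 for products below about 250.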